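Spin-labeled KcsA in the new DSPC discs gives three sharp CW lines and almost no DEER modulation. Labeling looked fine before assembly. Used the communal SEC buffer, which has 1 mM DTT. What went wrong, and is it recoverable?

The DTT almost certainly stripped off your label, assuming you used MTSL. It attaches through a disulfide, which DTT cleaves. The released nitroxide tumbles rapidly, giving three sharp lines, and leaves few spin pairs on the protein to produce DEER modulation. The cysteines should be intact, so the sample is probably recoverable.

To confirm, spin an aliquot through a concentrator and measure the filtrate by CW. The same sharp triplet at similar intensity means the label is free. Then relabel:

1. Remove DTT and released label by SEC or two desalting passes in fresh buffer without reductant, at pH 7 to 7.5 with your usual KCl. Flush any shared column with at least two column volumes first. Avoid TCEP and mercaptoethanol too.
2. Promptly add a 10 to 20 fold excess of MTSL per cysteine. Incubate for two hours at room temperature in the dark, add a second portion, and leave overnight at 4 °C. Standard MSPs have no cysteines, so they won't compete.
3. Remove excess label by SEC in the same clean buffer.
4. Check for broadened CW lines and measure spin concentration by double integration. Aim for at least 80% labeling before booking DEER time, allowing for the MSP contribution to A280.

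Exposed sites should relabel well, but buried or lipid facing sites may not. In that case, label fresh KcsA in detergent and reassemble. If you need a reductant, a maleimide nitroxide resists cleavage, although its linker broadens distances and the radical can still be reduced.

If sharp lines return without DTT, take CW spectra before and after assembly. DSPC melts at about 55 °C, and prolonged heating at that temperature can also release label. Keep any warm step short, or assemble at room temperature from DSPC dissolved in 20 mM cholate and 0.05% DDM, though the discs may be thinner than the chain length suggests. Use 3:1 POPC:POPG if you don't specifically need DSPC.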